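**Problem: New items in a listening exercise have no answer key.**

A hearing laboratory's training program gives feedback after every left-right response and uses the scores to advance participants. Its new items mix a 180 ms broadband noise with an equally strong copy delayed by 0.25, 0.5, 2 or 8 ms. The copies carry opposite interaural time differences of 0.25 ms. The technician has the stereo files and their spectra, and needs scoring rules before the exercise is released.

**Cause:** Scoring depends on the side people hear. Keying items by their 500–750 Hz levels would penalize ordinary listeners at 0.5 ms, where that region strongly favors the second sound but the first usually wins.

**Remedy:**

1. Calculate 2|cos(πf(D+T))| for the ear on the leading side and 2|cos(πf(D−T))| for the other. Here D is the delay, T is the interaural difference, and f covers the entire spectrum.
2. Key the 0.25 ms item to the lagging side. That ear is never weaker, so the level cues pull together.
3. Key the 0.5 and 2 ms items to the leading side. Their level cues alternate across frequency and appear largely to offset one another.
4. Leave the 8 ms item unscored, or accept "two sounds." Split images become common beyond roughly 4 ms.

**Caution:** Removing the onset difference will not make centered control items. Despite neutral long-term phase, the overlap still favors the lead, possibly because hearing emphasizes rising within-band envelopes, when timing tends to point that way.

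**Verification:** Evidence near the reversal is limited, so pilot the key without feedback before it controls advancement.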